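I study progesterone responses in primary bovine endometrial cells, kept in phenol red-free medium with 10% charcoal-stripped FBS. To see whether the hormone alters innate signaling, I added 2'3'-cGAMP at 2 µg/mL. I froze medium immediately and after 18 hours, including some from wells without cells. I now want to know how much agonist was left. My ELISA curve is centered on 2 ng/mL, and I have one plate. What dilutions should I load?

Load the starting samples and the overnight cell-free samples at the same dilution, 1:1,000. That is the expected concentration, 2,000 ng/mL, divided by your curve's midpoint.

With ordinary FBS you would allow for heavy overnight loss, because it carries the cGAMP hydrolase ENPP1. Charcoal-stripped FBS can lack that activity, even though the treatment is aimed at small molecules such as steroids. Expect most of your dose to remain. If you budgeted for 95% loss and diluted 1:50, you would load about twenty times too much.

Your endometrial cells might have active ENPP1 of their own, so run their medium at 1:1,000, 1:100 and 1:10. Correct for dilution and divide each final concentration by its starting value to get recovery. The fraction lost to cells is 1 − (recovery with cells ÷ recovery without cells).

The evidence for this stability comes from a single commercial serum, so let your cell-free wells confirm it for your bottle. They should show nearly full recovery. If they fall well short, suspect the lot.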